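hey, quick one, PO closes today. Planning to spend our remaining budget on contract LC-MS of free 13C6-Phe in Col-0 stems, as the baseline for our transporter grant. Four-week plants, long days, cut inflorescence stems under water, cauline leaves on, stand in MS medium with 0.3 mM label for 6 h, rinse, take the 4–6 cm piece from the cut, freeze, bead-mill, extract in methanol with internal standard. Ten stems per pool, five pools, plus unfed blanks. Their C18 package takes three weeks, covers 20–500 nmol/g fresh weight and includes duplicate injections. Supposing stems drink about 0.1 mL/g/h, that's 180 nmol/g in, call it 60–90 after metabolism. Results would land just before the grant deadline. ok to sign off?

Picture the report arriving in three weeks with clean blanks, good internal standard recovery and nothing we can put in the grant. What could have caused that? Label clinging to the cut end is unlikely to matter, since we rinse and sample four centimetres higher. Poor uptake is also unlikely, because cutting under water protects the xylem and the cauline leaves keep it flowing. Natural phenylalanine contributes almost nothing six mass units up.

That leaves the step from 180 nmol/g delivered to 60–90 remaining. The delivery arithmetic is right, but it assumes that a third to a half of six hours' supply stays free. These stems are making lignin, which draws heavily on a small phenylalanine pool. As rough estimates, that pool is a few tens of nmol/g, and consumption is tens to a hundred or more nmol/g each hour. A labelled molecule would then stay free for perhaps ten to thirty minutes, so the label levels off early.

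If we supply 30 nmol/g each hour with that lifetime, we hold roughly 5–15 nmol/g, below the package's floor of 20. Our segment could hold less still, because the transpiration stream carries label past it into the leaves. Unabsorbed solution in the vessels adds only a few nmol/g. The internal standard would look fine throughout, since we add it ourselves, and pooling stems does not raise their concentration. Feeding much more label might clear the floor, but it would change the baseline we want to measure.

I wouldn't sign as written. The turnover figures are rough, but I think it more likely than not that the samples would fall below the quantifiable range, with no money or time to repeat them. We should make one change today: have the order specify a quantification limit of roughly 0.5 nmol/g for labelled phenylalanine in stem extract, which targeted tandem MS should reach. Sign once they confirm that within the same budget and turnaround.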